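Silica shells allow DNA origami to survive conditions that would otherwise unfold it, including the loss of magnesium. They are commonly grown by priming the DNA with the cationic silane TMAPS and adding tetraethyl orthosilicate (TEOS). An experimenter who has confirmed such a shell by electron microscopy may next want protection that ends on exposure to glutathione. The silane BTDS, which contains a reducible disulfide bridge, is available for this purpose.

Blending the precursors seems a natural way to tune degradability, but a shell need not reflect its feed. TEOS can govern the outcome even when outnumbered fivefold, apparently by establishing a permanent network ahead of the bulkier BTDS. A degradable shell is therefore made without TEOS, using more precursor and, where necessary, more time.

The required moles of silane equal origami concentration × volume × nucleobases per origami × molar excess. For separate particles at 50 nM, use an excess of 6 for TMAPS and 125 for undiluted BTDS, with four days of rotation. TEOS, by comparison, requires an excess of 15 and six hours. Unfamiliar shapes may need further increases before they are protected.

To verify the shell, hold samples for three hours with or without fresh 10 mM glutathione, wash, and expose them to magnesium-free Tris-acetate-EDTA for three hours or more. Include uncoated and TEOS-coated references. Only uncoated and reduced BTDS structures should disintegrate, although some silica may remain.

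The evidence against blends is narrow and is not consistent across laboratories. Readers should apply this test to their own formulations.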